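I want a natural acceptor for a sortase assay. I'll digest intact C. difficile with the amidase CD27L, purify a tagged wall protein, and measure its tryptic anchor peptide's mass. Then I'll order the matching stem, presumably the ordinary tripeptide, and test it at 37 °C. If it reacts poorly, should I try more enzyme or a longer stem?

Your order form would specify a structure on the strength of a mass. Different molecules can coincide in any single measurement, and are then taken for the familiar one. On native activity gels, EGFP-tagged SOD1 runs so near a mouse cell's own SOD1 that the host's activity gets credited to the fusion.

Your overlapping pair is the ordinary tripeptide and a tetrapeptide lacking its first alanine. Both add 372.164 Da, so you could buy the wrong isomer and blame the sortase.

Revisit the assignment first. CD27L digests of intact cells can yield stems starting at D-Glu, making your alanine most likely C-terminal. Search with and without L-Ala, then fragment the anchor. Look for Glu loss (129.043 Da) leaving y ions shifted by 243.122 Da, and for terminal alanine loss (89.048 Da). Nobody knows whether CD27L or cellular enzymes do the trimming, so the released stem needn't be what sortase originally used. If those ions appear, test the full tetrapeptide alongside its trimmed form.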